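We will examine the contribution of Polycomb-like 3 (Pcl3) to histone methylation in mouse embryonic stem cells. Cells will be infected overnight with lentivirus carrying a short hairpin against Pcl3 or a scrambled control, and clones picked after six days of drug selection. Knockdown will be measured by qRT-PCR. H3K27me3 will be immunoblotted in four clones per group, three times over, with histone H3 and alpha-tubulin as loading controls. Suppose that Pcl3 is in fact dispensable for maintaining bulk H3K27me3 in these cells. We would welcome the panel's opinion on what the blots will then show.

The blots should show H3K27me3 bands of essentially the same intensity in the Pcl3 knockdown and scrambled clones. After normalisation to histone H3, the ratio between groups should be close to 1, even where qRT-PCR confirms strong depletion of the transcript. H3 and alpha-tubulin should also be comparable across lanes.

The mark is deposited by the PRC2 core, comprising Ezh2 or Ezh1 with Suz12 and Eed. Pcl3 is an accessory subunit, and if it is dispensable for bulk maintenance, the remaining complexes will restore the mark after each round of replication. Six days of selection followed by clonal expansion allows many divisions, so an unchanged signal could not reasonably be attributed to old methylated histones persisting.

Individual clones will vary somewhat, and the panel considered whether this, or an off-target action of the single hairpin, might create a false difference. Clonal variation affects both groups and should largely average out over four clones each. An off-target effect would have to hit one of the relatively few genes controlling global H3K27me3, and nothing here suggests that. The three repeat blots should be averaged for each clone, giving four values per group.

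The appropriate conclusion would be that Pcl3 depletion, to the extent achieved, leaves bulk H3K27me3 unchanged. Changes at individual target genes would remain possible, since an immunoblot sums the mark over the whole genome.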